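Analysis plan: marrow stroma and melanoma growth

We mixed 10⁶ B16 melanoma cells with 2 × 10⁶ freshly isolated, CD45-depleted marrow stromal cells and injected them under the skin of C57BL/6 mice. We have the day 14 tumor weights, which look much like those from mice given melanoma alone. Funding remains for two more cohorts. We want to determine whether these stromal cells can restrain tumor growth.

The natural next move would be to add more stroma, but we will cut the dose twentyfold. Suppression can weaken as stromal cells are added, being clear near one per ten tumor cells, slight at equal numbers, and absent at two per tumor cell. Our first dose could therefore have hidden an effect. The reason is unproven, although stromal subpopulations might offset one another.

1. Every mouse will receive 10⁶ tumor cells, and the stromal preparation will stay the same. Using fewer tumor cells with unchanged stroma would move the ratio the wrong way.
2. Groups of about twelve will receive 0, 10⁵, 10⁶, or 2 × 10⁶ stromal cells. If animals allow, we will add 3 × 10⁴, since the optimum may lie lower.
3. We will weigh tumors on day 14. The primary comparison is 10⁵ stromal cells against none, reported with a confidence interval. Doses will not be pooled.
4. The second cohort will independently repeat the best dose, alongside an equal number of CD45-positive cells to check specificity.
5. Once a dose is confirmed, later work will compare CD31-positive and CD31-negative fractions, splitting the latter by CD105. Cells lacking both markers are the strongest candidates.
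6. That work will also count Ly6G-positive cells in tumors and compare depleting antibody with isotype control, each with and without stroma. All four groups are needed because depletion alone can shrink tumors.

Poor stromal persistence will not justify a higher dose, because the cells appear to act early.

The evidence for this dose pattern is narrow, and results differ between laboratories, so our dose series must check it here. Any null will be reported for the tested doses only. This design cannot separate ratio from absolute stromal number, and it says nothing about established tumors.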